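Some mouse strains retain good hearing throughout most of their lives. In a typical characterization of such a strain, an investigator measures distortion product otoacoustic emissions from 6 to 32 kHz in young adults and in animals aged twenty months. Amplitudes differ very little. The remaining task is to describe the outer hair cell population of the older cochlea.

That description requires anatomy, because inferring survival from stable emissions can overestimate it roughly two- to fourfold. Low and middle frequencies deserve particular caution, as these strains may lose apical cells while retaining basal ones. Evidence for the size of the error is narrow, so each strain needs its own counts. In whole mounts labeled with phalloidin and a hair cell marker, determine outer hair cell density at mapped positions from apex to base. Divide by the young, same-strain mean at each position and multiply by 100. Report this percent survival and the emissions as separate findings.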